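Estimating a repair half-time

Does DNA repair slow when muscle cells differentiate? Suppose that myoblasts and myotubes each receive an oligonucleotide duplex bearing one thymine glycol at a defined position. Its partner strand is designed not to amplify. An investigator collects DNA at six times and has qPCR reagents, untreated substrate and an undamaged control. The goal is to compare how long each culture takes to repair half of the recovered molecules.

A half-time depends on distinguishing early repair from background. Thymine glycol only partly obstructs polymerase, so with ordinary flanking primers, wholly unrepaired DNA can look several percent repaired.

The remedy is to let one primer overlap the damage. Its next-to-last base is an A facing the lesion, and its last base pairs with the lesion's 5′ neighbor on the template. Although this looks like a bridge over the obstacle, it strengthens discrimination to approximately five or six cycles. Non-proofreading Taq is essential, since a proofreading polymerase preserves only about one cycle. This placement has little testing across sequences, so compare endpoints from −1 to +2 relative to the lesion on pure templates, seeking the widest separation with efficient control amplification.

At each time, subtract the Ct of a lesion-free reference on the same molecule from the test Ct. Subtracting the corresponding difference for the undamaged control gives ΔΔCt. Convert this to f = 2^(−ΔΔCt), then to (f − b)/(1 − b), where b is the untreated substrate's apparent fraction. Plot the corrected values and find where they cross one half. That time describes synthetic DNA and need not apply to chromatin.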